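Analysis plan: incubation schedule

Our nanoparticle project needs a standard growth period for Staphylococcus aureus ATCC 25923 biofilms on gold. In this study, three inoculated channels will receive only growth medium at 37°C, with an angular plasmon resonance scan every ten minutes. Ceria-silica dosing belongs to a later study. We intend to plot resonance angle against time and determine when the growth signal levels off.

The resonance angle will be the outcome. It is a poor early guide after coated ceria-silica particles are added, when it falls for about eight hours regardless of charge and minimum reflectivity is needed to distinguish the cationic ones. These channels receive medium alone, so the angle will rise and level off as mass builds up on the sensor.

We will fit each dip, subtract the channel's starting angle and plot the difference over time. The time by which all three curves have settled will become our standard growth period.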